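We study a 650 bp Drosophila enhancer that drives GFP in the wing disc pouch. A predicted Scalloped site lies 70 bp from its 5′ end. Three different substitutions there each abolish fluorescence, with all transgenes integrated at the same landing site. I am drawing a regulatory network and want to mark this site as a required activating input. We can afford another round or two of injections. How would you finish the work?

Spend the next round finding out whether the enhancer works with that entire region missing. Three substitutions make an accidentally created binding site unlikely, but all three could leave a faulty local complex that disables the remaining enhancer.

1. Keep wild type and two substitutions as references. Both substitutions should replace the whole motif without changing spacing.
2. Make nested truncations removing about 120 and 170 bp from the 5′ end. Use both because the deeper cut may lose other inputs. Deleting just the motif could cause the same local damage.
3. Use your existing landing site and image everything together. Record expressing larvae out of all transgenic larvae examined, plus pattern and intensity in each tissue.
4. Compare the results. If truncations and substitutions both reduce GFP, activating input is supported, though the cuts remove neighbors too. If a truncation still expresses, the remainder can work without this input, and you need the next two steps.
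5. Invert 50–80 bp around the site in both the normal and a substituted enhancer. Repeat with different breakpoints to control for new junctions. Recovery in the inverted mutant supports local disruption, provided the unmutated inversion works.
6. Before erasing the input from your network, especially if inversion gives no recovery, mutate neighboring sites alone and with the original substitution. Brighter or restored GFP suggests a repressor, whose removal in the truncation could have hidden a real activator.

If any remade substitutions leave GFP intact, loss with truncation alone points to other removed sequence. If neither change matters, look for redundant sites and retest the substitution in an active fragment lacking them.

Inversion rescue rests on narrow evidence, its mechanism is inferred, and a loosely organized fly enhancer may behave differently, so rely on your side-by-side controls. To claim that the native gene needs this site, edit the endogenous enhancer.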